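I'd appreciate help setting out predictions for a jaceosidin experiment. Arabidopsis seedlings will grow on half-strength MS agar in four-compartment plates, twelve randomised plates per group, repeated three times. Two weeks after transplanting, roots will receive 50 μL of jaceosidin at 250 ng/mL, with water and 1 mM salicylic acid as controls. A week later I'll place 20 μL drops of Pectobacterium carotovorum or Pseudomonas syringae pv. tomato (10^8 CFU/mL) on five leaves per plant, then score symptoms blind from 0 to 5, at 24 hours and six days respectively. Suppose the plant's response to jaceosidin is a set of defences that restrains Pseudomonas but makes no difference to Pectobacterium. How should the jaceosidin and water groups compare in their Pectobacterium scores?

The two groups should have about the same Pectobacterium scores. If the defences that jaceosidin induces make no difference to this pathogen, soft rot should develop as readily as it does after water.

That prediction could fail if jaceosidin travelled from the roots to the leaves and inhibited the bacteria itself, lowering scores without any help from the plant. However, 50 μL at 250 ng/mL supplies only 12.5 ng. Even if all of it entered a shoot weighing roughly 20 to 50 mg and survived for a week, the average concentration would be around 0.25 to 0.6 μg/mL. Antibacterial flavones generally need tens to hundreds of μg/mL against Gram-negative bacteria. Incomplete uptake, metabolism and dilution into your 20 μL drops would widen that gap further, so direct inhibition is not a realistic influence at this dose.

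You should therefore predict overlapping Pectobacterium score distributions at 24 hours, with no consistent difference across the three repeats. The benefit of jaceosidin should appear as lower Pseudomonas scores at six days.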